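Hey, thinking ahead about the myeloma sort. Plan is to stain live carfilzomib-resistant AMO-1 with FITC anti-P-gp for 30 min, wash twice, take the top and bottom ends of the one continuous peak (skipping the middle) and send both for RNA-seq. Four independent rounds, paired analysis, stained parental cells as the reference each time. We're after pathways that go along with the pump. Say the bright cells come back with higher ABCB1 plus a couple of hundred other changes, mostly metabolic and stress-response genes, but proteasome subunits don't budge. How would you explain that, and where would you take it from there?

A cell's position in a single stained peak reflects its real surface P-gp, along with size and staining noise. Sorting the tails enriches for high and low expressers without needing two distinct populations. If the width were nearly all noise, the fractions would be almost identical and a flat result would mean little. But you're discarding the middle, and higher ABCB1 across four paired rounds is independent evidence that the sort separated what you wanted. With a couple of hundred other changes detected too, any remaining mixing might trim the fold changes, but it hasn't erased the contrast.

So I'd read it as it looks. Within this resistant line, high pump expression goes with a distinct metabolic and stress-response state, while proteasome subunit transcription doesn't appreciably track it. That makes sense, because P-gp protects by exporting carfilzomib, which requires no change in the target, and stress signalling can raise ABCB1 alongside other protective genes. Both fractions could still differ from parental cells in proteasome expression, since anything they share cancels in this comparison.

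Next, I'd run pathway enrichment on the full ranked list, choose two or three leading pathways and confirm representative proteins in a fresh sort. Then inhibit or knock down a key member of each and measure surface P-gp, efflux and carfilzomib sensitivity, with and without tariquidar. That will tell you which pathways support the pump and which protect the cells independently.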